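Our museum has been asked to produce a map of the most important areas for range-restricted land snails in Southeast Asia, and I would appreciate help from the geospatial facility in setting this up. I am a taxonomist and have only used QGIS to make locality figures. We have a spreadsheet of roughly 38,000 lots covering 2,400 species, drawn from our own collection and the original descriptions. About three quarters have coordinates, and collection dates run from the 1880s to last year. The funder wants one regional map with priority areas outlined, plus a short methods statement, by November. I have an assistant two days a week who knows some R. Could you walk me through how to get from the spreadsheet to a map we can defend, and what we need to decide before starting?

I would map weighted endemism on an equal-area grid, then outline priority areas by hand around the peaks that survive checks for collecting bias. In the basic form, each species contributes one point, divided among the cells it occupies, so restricted species count most. Allow roughly three to four months at your staffing.

Before starting, settle the regional boundary, a single species checklist, and what counts as restricted (perhaps four or fewer cells). Also decide how to treat old records. I would keep them, but flag areas unconfirmed since about 1980.

- Clean the spreadsheet first, keeping the original columns. You resolve synonyms while your assistant uses the R package CoordinateCleaner to flag country centroids and points at sea. Review these by eye, since small islands cause false alarms.
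- Georeference selectively among the 9,500 or so lots without coordinates, starting with species that have fewer than five mapped localities. Record the uncertainty, and omit localities vaguer than a cell. This is the slowest step.
- Add records from GBIF and recent revisions, because one collection plus type localities will make many species look narrower than they are.
- Calculate scores in Biodiverse, which is free and menu-driven, or phyloregion in R. Start with 50 km cells and repeat at 25 and 100 km.
- Have your assistant also weight species by 1/(A + c), where A is range area, since undercollected species turn collecting sites into hotspots. Compare c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Although 60,000 is a rough starting point for broad maps, snails with truly tiny ranges may need much less. Choose the smallest value that fades doubtful specks while well-documented karst centres persist.
- Map collecting events per cell, and rerun without single-locality species. Cells consistently in the top 5 to 10 percent are firm priorities. Review those that drop out, since many snails really are confined to one hill.
- Draw boundaries in QGIS using limestone, forest and protected-area layers, checking recent imagery for quarrying. Show poorly sampled areas in grey.

If coverage proves too patchy for a grid, count restricted species per karst block or island instead.

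Ask the facility to set up the projection, grid and a rerunnable script, and send them 200 representative rows to begin. Your methods statement should give the sources, taxonomy, exclusions, cell size, threshold and sensitivity checks, including your choice of c and which areas depend on it.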